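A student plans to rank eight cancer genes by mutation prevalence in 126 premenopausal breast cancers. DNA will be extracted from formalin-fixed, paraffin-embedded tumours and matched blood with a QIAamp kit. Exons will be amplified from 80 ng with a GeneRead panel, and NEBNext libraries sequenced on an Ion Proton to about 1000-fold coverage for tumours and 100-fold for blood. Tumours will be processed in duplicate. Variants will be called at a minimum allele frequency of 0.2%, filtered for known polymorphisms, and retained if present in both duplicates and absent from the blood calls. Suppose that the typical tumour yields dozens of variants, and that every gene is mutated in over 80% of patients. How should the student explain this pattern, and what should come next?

I start with what a call physically represents. At 1000-fold coverage, 0.2% is just two reads. Ion Proton errors reach that level readily, especially in homopolymers, and formalin adds deaminated cytosines that read as C>T or G>A. Although 80 ng nominally holds roughly 24,000 copies of each locus, fixation may leave only hundreds to thousands amplifiable, so a few damaged molecules can cross the threshold.

Would the filters save this? Duplicates remove much sporadic damage, but context-dependent errors recur at the same positions, and across thousands of bases some random errors coincide too. Blood is unfixed, and at 100-fold coverage a 0.2% error yields no reads about 80% of the time. A fixed sample with no mutations could therefore give this very pattern.

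Could these be real subclones? Some might be, but I would expect only about zero to three convincing mutations per tumour across eight genes. Even TP53 and PIK3CA are each typically mutated in only roughly a third of breast cancers.

The student should attribute the pattern mainly to artefacts and withhold the ranking, which probably tracks target length and sequence context. I would inspect allele fractions, substitution types and homopolymer positions, then re-call at about 5% in both duplicates, requiring substantial support on both strands and removing recurrent error sites. Fixed normal tissue sequenced at the same depth would establish the noise floor. Representative calls should be confirmed on another platform, using uracil-DNA glycosylase-treated DNA, before ranking the genes.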